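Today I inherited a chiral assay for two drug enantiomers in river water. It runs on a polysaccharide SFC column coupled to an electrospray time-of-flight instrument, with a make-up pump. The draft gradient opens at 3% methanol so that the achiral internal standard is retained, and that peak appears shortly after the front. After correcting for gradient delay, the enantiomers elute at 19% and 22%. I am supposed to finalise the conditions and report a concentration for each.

What catches my eye is that the standard reaches the source in almost pure CO2. Electrospray can pulse there, whatever the analyser, making both concentrations noisy. Neither make-up flow nor repeatable retention rules that out.

I will let the first enantiomer set the opening level and try 15%. The benefit is not well established, so I will compare raw-area and ratio precision over six spiked injections each at 3% and 15%. The enantiomers must remain separated. If the standard slips into the front, I will replace it with the isotope-labelled drug.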